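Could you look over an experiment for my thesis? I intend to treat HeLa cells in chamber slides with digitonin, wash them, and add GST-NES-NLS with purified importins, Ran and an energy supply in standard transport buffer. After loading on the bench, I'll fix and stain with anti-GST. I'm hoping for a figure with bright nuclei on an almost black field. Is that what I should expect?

An anti-GST image shows cargo wherever it remains, whether or not it was imported. Expect nuclear accumulation, but be prepared for cytoplasmic staining that obscures it, probably from cargo clinging to cell remnants. Adding 0.01% Triton X-100 to the import mix lowers that staining, though you shouldn't count on black. Avoiding all detergent gives up this improvement, since nuclei still concentrate cargo and keep antibodies out at so low a dose.

Use your first slide to compare plain mix, 1% BSA and 0.01% Triton. Both additives should dim the cytoplasm while nuclear signal holds, with Triton looking slightly better by eye.

On a second slide, complete the incubation and stain for PARP without your normal detergent step. Expect unstained nuclei with 0.01% Triton and stained ones in a 0.25% control. Antibody exclusion doesn't establish a barrier to smaller molecules, so test a cargo-sized dextran on unfixed cells too. Should it get in only with Triton, reduce the dose or use the full 10 mg/mL BSA. Otherwise, make your figure with 0.01% Triton in the mix.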